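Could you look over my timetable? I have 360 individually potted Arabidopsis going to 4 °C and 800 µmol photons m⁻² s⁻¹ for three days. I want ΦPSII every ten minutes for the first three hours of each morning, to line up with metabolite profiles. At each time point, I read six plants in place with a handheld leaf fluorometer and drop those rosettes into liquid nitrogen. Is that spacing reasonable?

Yes, keep the ten-minute spacing. Frequent readings become a concern when the same chilled plants receive saturating pulses more often than hourly over days, which can inhibit them and mimic cold injury. Your plants are frozen after their only reading, and the leaf probe does not flash the rest of the shelf. No plant carries the effects of earlier pulses into a later time point.

Assign pots to harvest times at random, spreading each set of six across the chamber. Eighteen time points on each of three mornings will use 324 plants and leave 36 spare.

Choose leaves of the same developmental stage, keep their natural angle, and avoid shading them. Record F′, apply the pulse to obtain Fm′, and calculate ΦPSII = (Fm′ − F′)/Fm′. Freeze each rosette in the light after the same short delay, because photosynthetic metabolites turn over within seconds.

Then plot the mean and its uncertainty at each time, with plants as replicates, and pair each reading with that plant's metabolite profile.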